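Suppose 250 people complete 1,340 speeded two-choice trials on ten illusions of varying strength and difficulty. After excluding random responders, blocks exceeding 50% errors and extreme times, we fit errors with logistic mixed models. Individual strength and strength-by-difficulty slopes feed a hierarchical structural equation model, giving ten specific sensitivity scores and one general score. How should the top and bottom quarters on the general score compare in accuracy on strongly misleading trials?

If I imagine the quarters coming out indistinguishable or reversed despite well-fitting models, I first suspect the passage from errors to slopes to a general factor. A slope measures how quickly errors rise with illusion strength, so someone with a steep slope and an excellent baseline could still outperform a careless person with a shallow one. Slowing down to resist an illusion would also go unmodelled. But to erase the difference, baseline accuracy would have to offset the slopes systematically across ten illusions. Strongly misleading trials are where slopes contribute most, and their errors are among the very data that determine those slopes. Ignoring response times limits what I can say about perception, but hardly disconnects the score from accuracy.

Could the general factor be mostly noise? About 134 trials per illusion leave individual slopes imprecise, particularly the interactions, and model fit alone would not establish their reliability. Still, combining ten illusions averages out much of that noise. Weak shared variance would make the gap uneven across illusions, but I see no reason for it to reverse.

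I also wonder about the excluded blocks, since a very susceptible person could exceed 50% errors by honestly following the illusion. That would quietly remove some of the strongest effects. With strength and difficulty varying, though, many trials should be answerable even for that person. I would expect some compression of the gap, and would check whether the excluded errors cluster on misleading trials.

I therefore expect the top quarter to be clearly less accurate on strongly misleading trials than the bottom quarter, with the score oriented so that higher means more sensitive. The gap should be largest for illusions loading most heavily on the general factor, and much smaller when the illusion is weak. Its size in percentage points cannot be derived from the design, and because the same trials produce the score, it is a consistency check rather than independent validation.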